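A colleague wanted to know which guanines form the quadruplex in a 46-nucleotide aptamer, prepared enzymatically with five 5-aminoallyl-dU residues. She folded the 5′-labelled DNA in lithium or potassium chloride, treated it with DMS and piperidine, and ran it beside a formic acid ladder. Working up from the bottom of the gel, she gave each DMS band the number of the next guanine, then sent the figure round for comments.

The figure needs renumbering, because aminoallyl-dU (X) also gives bands with both DMS and formic acid after piperidine. Each X she passed moved her subsequent labels one guanine too far toward the 3′ end. She should match the ladder to A+G+X and the DMS lanes to G+X, starting from a recognisable cluster, and then assess protection only at true guanines. The evidence for this behaviour is slender, so any uncertain band is worth checking against the same aptamer made with thymine, where X bands should disappear.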